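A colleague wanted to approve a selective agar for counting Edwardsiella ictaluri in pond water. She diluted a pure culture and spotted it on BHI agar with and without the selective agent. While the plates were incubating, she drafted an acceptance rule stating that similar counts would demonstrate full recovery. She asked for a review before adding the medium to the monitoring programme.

Agreement between these plates would not establish full recovery, because both could fail in the same way. Ordinary BHI agar can yield patches of E. ictaluri where there should be discrete colonies. The probable reason is peroxide, which crowded cells clear together but solitary cells cannot. Catalase restores colony formation, so the proper reference is nonselective BHI containing 100 U/mL bovine liver catalase.

She should remake both media with that supplement. For each litre, she needs 100,000 units, freshly dissolved and filter-sterilized, stirred in after the autoclaved agar has cooled to 45–50 °C. The poured plates belong in a dark refrigerator.

She should then spot one dilution series on both, incubate at 30 °C, and confirm at 48 hours that counts have settled. Recovery is the selective CFU/mL divided by the nonselective CFU/mL. All the monitoring plates should carry the enzyme as well.

The supporting observation covers a single strain, and the loss on plain agar has not been quantified. Including an unsupplemented plate will show whether her isolate is affected.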